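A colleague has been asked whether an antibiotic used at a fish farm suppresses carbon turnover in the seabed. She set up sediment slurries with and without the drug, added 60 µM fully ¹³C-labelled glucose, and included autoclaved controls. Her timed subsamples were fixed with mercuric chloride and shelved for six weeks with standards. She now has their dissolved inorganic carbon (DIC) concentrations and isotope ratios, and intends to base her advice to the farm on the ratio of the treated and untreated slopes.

Hold the advice until the vials have been checked against independently measured glucose loss. Mercuric chloride does not always stop sediment microbes, even at high doses. If the antibiotic worked, late treated samples went onto the shelf rich in labelled glucose. Survivors respiring it there would steepen the treated slope and make the drug look harmless. Neither autoclaved controls nor standards would show this, since they lack living cells.

Unless she froze matching samples, she should repeat the incubation. From time zero onwards, part of each withdrawal should go straight into a −20 °C freezer, unpoisoned, for measurement of labelled glucose. Each fixed vial must then satisfy this condition, within combined measurement error:

[DIC] × (sample ¹³C atom fraction − natural fraction) ≤ 6 × (initial − remaining labelled glucose).

She should drop and disclose the failures before comparing slopes. The condition can miss modest inflation, and no dose is known to suffice everywhere, so she should first add label to fixed slurry water and analyse it immediately and after six weeks. Any rise calls for better fixation or shorter storage.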